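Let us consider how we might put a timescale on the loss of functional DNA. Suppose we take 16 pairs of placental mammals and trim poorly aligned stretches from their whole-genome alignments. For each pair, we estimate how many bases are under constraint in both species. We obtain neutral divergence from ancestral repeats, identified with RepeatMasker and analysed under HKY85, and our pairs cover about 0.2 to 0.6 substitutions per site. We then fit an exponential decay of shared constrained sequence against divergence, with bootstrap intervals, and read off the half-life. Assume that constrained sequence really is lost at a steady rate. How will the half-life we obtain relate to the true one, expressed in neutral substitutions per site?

If my half-life came out wrong despite tight bootstrap intervals, I would suspect the divergence axis, since resampling cannot reveal a shared scale error. Ancestral repeats might evolve differently from other neutral DNA. A 10 percent rate difference would rescale the half-life by 10 percent, but a twofold error would need a twofold difference. That is implausible for repeats averaged across mammalian genomes, where I would roughly expect differences of a tenth or so.

I would next suspect compression of the larger distances. Trimming preferentially removes diverged sequence, and plain HKY85 undercorrects multiple hits when sites vary in rate. Both steepen the apparent decay. However, 0.2 to 0.6 substitutions per site is well short of saturation, so my rough estimate is a shortening of around 10 percent.

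The units themselves agree. A base must keep its constraint along both branches, and pairwise divergence already sums those branches, so I need no factor of two.

With steady loss, I expect ln 2 divided by the fitted decay constant to approximate the true half-life in neutral substitutions per site. It may be slightly short, with modest calibration uncertainty beyond the bootstrap interval.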